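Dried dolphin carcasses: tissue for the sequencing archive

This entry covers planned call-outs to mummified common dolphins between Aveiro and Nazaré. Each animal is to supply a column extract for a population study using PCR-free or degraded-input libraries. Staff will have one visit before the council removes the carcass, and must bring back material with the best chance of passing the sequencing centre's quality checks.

1. Cut muscle from below and behind the dorsal fin. Skin is tempting because its DNA is more plentiful and purer, but frozen muscle gives less fragmented DNA and passes integrity checks for these libraries more often. Differences in processing may account for some of that.

2. Take several spare pieces, including deep layers. Extracts range from barely detectable to about 100 ng/µL, and there is no second visit.

3. Bag the muscle and freeze it at −20 °C. This leaves longer fragments than room-temperature ethanol, although it does not necessarily mean more passes. Use 96% ethanol when no freezer is available.

4. Put backup skin in 96% ethanol. For skin in this condition, ethanol leaves DNA less fragmented than freezing.

5. Confirm the choice before sequencing, because not all labs see the same result. For a few carcasses, split both tissues between the two storage methods and extract with matched digestion times. Skin normally digests overnight and muscle in 1.5 hours, which would confuse the comparison.

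6. Compare those extracts on a gel and by long cetacean-specific PCR, since large fragments alone could be microbial. Change from frozen muscle only if another combination amplifies long dolphin DNA better.

7. Extract the remaining samples, quantify them, and size each by agarose gel or automated electrophoresis. Never skip sizing, as a strong concentration reading does not indicate intact DNA.

8. Keep dilute extracts despite odd absorbance ratios. These ratios are unreliable under about 20 ng/µL.

9. Repeat failures from the spare pieces. Try more tissue first for poor yield, and deeper muscle for poor integrity.

10. Match extracts to the centre's requirements, without counting on standard whole-genome or long-read quality. For each animal, send the least fragmented extract that contains enough DNA.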